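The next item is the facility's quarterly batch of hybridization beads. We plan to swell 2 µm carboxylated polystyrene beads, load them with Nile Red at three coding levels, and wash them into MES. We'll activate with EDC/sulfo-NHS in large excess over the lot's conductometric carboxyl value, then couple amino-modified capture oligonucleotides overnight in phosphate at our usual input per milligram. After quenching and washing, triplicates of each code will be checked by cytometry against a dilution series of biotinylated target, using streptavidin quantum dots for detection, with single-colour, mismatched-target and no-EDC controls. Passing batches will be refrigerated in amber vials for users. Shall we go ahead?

What could make a bad batch look good to us? Nile Red has broad emission, so a brightly coded bead could spill into the quantum dot channel and resemble hybridization. But the single-colour controls measure that, and spillover wouldn't rise with target concentration. Quantum dots or biotinylated DNA could stick directly to the polystyrene, although we would then expect the mismatched target to light up too. Capture oligonucleotide that had merely adsorbed could give a properly sequence-specific signal and later wash off in a user's hands, and that is what the no-EDC beads would reveal.

On the chemistry, swelling might change how many carboxyls are exposed, so the lot's conductometric value may not describe the dyed beads exactly. With activator in large excess, that is unlikely to matter, and we aren't using the value to claim a probe density. The active ester will hydrolyse during the night in phosphate, but most coupling should happen early, and the EDC step takes place in MES, where phosphate can't interfere. If coupling were poor, or differed between dye loadings, we would see it in the dilution series for each code.

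We could also lose some dye during the washes and overnight incubation. Nile Red strongly prefers polystyrene to water once the swelling solvent is gone, so the risk seems small, and we read the codes after all those steps, when any overlap would be visible. Cold storage in amber vials should limit later leaching and bleaching. The plausible failures are therefore either unlikely under these conditions or distinguishable with tubes we already intend to run.

Let's make the batch as planned and release the beads that pass.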